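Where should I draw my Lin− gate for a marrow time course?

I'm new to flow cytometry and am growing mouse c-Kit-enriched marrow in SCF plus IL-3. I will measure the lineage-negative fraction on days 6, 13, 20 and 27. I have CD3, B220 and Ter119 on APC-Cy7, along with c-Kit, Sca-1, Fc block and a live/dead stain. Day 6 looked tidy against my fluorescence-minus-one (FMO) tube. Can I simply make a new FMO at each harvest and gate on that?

Best answer: Your later harvests need an isotype-based gate. Mast cells may be absent in week one, but often dominate by weeks three to four. They bind antibodies nonspecifically, apparently through their granules, and Fc block may not prevent it. The resulting broad, dim population lies above the FMO boundary, because an FMO cannot show binding by missing antibodies. The error is roughly the mast cell fraction times the share crossing the gate, which can mean tens of percentage points.

1. Give FcεRIα its own channel, because mast cells can mimic c-Kit+Sca-1+ progenitors. Add CD11b and Gr-1 to catch myeloid cells.
2. At every harvest and for every condition, make a full stain, a lineage FMO and an isotype tube. The last gets the entire panel, except that each lineage antibody is replaced with a control matched for isotype, fluorochrome and concentration.
3. Titrate heparin in advance. Pick the lowest dose that pulls isotype staining close to the FMO without weakening true positives in fresh marrow. Apply it with Fc block to all three tubes before staining, and keep a second isotype tube without it.
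4. Put your gate above the dim population in the heparin-treated isotype tube, for instance at its 99.5th percentile. This step matters most, so gate on isotypes even if you cannot get heparin.
5. Estimate the artifact by subtracting the FMO's percentage above the FMO boundary from the isotype tube's percentage above that same boundary. Those events should be mostly FcεRIα-positive and decrease with heparin. If not, look at dead cells, excess antibody and compensation.
6. Make sure genuine positives in fresh marrow clear the gate, and test other dim channels with their own isotypes.
7. Report Lin− FcεRIα-positive and Lin− FcεRIα-negative cells separately. The second group contains your progenitors and should be less affected.

Whenever the FMO and isotype tubes agree, the FMO is enough. The evidence is qualitative, comes from one culture system, and does not establish APC-Cy7 as the cause. The titration and percentile are unvalidated suggestions, so do run the checks.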